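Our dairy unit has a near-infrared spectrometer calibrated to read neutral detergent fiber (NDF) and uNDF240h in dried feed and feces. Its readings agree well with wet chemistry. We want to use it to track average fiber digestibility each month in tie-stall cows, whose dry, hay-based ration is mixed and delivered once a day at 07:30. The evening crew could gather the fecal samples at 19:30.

Fecal uNDF240h cycles daily under this feeding routine, usually lowest 0–4 hours after delivery and highest around 12. Because it is indigestible, mass balance gives:

NDF digestibility = 1 − (NDF/uNDF240h in feces) / (NDF/uNDF240h in feed)

Fecal NDF fluctuates proportionally less, so marker-rich 19:30 samples shrink the fecal ratio and overstate digestibility, however accurate the spectrometer.

Scan samples from hour 8 (15:30), or average hours 12 and 24 (19:30 and 07:30) to offset the extremes. Repeat over three days. These times are provisional, so verify them against composites spanning the whole day.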